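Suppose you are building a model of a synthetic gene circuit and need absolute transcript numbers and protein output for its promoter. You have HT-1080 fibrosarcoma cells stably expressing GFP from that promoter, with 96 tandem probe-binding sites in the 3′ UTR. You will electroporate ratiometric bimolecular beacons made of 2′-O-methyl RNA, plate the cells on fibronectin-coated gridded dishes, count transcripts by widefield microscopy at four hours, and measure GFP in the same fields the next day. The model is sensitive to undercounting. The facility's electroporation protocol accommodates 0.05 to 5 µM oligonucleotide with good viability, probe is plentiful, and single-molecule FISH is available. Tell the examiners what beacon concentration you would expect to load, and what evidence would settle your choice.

Each transcript offers 96 binding sites, but what the microscope registers is a spot brighter than its surroundings. A transcript can therefore go uncounted because too few beacons have reached it, or because the surrounding glow is too strong. Loading more probe helps only with the first problem.

Consider supply. A thousand transcripts in a cell of two picoliters would present roughly 80 nM of sites. Electroporation probably delivers only a fraction of the external concentration, so 0.05 µM could leave transcripts faint, especially in the highest expressers. Near 1 µM, I would expect enough occupancy, since detection needs only some of the sites filled.

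Toward 5 µM, spot brightness should level off while imperfectly quenched free beacons keep adding background, which widefield optics collect from the whole cell depth. The reference dye helps assess delivery, but taking a ratio cannot remove that noise. Plentiful probe and good viability are thus poor reasons to load the maximum.

Other things could imitate transcripts. Degraded beacons fluoresce, although the 2′-O-methyl backbone and four-hour interval make that a modest concern. Probe trapped in vesicles should stand out in the reference channel. Overlapping transcripts could merge, but changing the dose would not separate them. Bound beacons might also alter GFP output, though their position downstream of the coding region makes strong interference less likely.

I would plan on about 0.8 µM and settle it with two checks. First, compare live counts at 0.3, 0.8 and 2 µM with FISH against the GFP coding region in the same cells, fixed immediately after imaging. Keep 0.8 µM if counts have plateaued and match FISH, including in high expressers, since a plateau alone could conceal steady losses. Second, confirm in sister dishes that next-day GFP matches mock-electroporated cells. I am fairly confident that an intermediate dose will work, though the best value could differ twofold.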